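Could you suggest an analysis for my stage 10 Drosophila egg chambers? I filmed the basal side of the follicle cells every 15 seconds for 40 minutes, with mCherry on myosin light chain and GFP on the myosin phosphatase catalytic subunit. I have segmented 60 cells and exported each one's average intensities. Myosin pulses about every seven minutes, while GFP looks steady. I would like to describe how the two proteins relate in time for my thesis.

Go back to the movies before calling the phosphatase steady. It shifts toward the myosin-rich patch during a pulse while its basal total barely changes, so your exported averages cancel the patch's gain against losses elsewhere.

1. Align each cell on its centroid and make a time-averaged mCherry image.
2. Using only that image, put a small square on the brightest medial patch, inside its half-maximum contour and clear of junctions. Hold it fixed relative to the cell.
3. Measure both colors in the square and the full outline. Correct bleaching and divide each trace by its mean.
4. Read the period from the local trace's first autocorrelation peak beyond zero. The delay is the τ maximizing corr[mCherry(t), GFP(t + τ)], with positive values meaning phosphatase follows. Expect roughly a minute.
5. Compare the two scales. An oscillating square within a flat cell suggests redistribution.

No best square size is established, so try several in a few cells and adopt the smallest giving a stable delay. Image an inert fluorophore to check for contraction and focus artifacts.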